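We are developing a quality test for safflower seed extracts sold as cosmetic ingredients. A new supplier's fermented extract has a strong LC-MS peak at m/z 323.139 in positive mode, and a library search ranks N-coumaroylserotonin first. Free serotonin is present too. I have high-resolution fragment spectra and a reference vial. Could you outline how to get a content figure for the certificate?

A peak like yours arises when the intact molecule gains a proton, so its mass counts atoms without locating them. Collisions then break the amide bond, and the acyl ion reveals how those atoms are divided.

Begin with that ion in the supplier's material. Coumaroyl at 147.044 leaves a neutral loss of 176.095, matching serotonin. Caffeoyl at 163.039 leaves 160.100, matching tryptamine. Cinnamoyl at 131.049 leaves 192.090, putting the extra oxygen on the amine. This last pattern can occur in beer from Fusarium culmorum-infected malt despite elevated serotonin and a spectrum broadly like coumaroylserotonin's. A library ranking is therefore insufficient.

Safflower does make genuine coumaroylserotonin, and the limited beer evidence cannot predict what your extract contains. Inject it alone and mixed with the reference. If the native peak gives 147.044 and grows without splitting, calibrate 323.1 → 147.04 normally. If the reference elutes separately and has a different acyl ion, tune on the extract and report only a relative response under a putative name.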